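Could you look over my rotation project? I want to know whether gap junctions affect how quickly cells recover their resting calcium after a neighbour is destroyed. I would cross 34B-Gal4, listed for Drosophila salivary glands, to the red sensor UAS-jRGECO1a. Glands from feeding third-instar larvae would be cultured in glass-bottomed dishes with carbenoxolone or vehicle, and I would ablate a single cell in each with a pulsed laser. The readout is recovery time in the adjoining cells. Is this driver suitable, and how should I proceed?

The driver is suitable. A catalogue description becomes a poor guide when you use it to target a lethal transgene and need the animals to live. Crossed to UAS-hid, 34B-Gal4 gives no surviving larvae, quite possibly from activity beyond the glands. That kind of experiment calls for reporter and survival tests, with unheated hsp70-Gal4 as the first alternative.

Your larvae will express only a calcium indicator. You choose the dying cell with the laser, in an organ already isolated from the animal, so sensor expression elsewhere has no bearing on which cell is killed. Follow an ordinary imaging workflow.

1. Set up the cross at 25°C and collect larvae of matched age, since the glands change considerably as wandering approaches.
2. Dissect into Schneider's medium, trim away the fat body gently, and discard torn glands.
3. Assign one gland from each pair to drug and the other to vehicle. Immobilise them and allow the same incubation time for both.
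4. Choose illumination that gives a clear, unsaturated signal with little bleaching, and record a minute of baseline.
5. On spare glands, find the lowest laser energy that reliably destroys one cell. A membrane-impermeant dye in a separate channel will show whether its neighbours remain intact.
6. Ablate a cell at a consistent position in each experimental gland, and record until the neighbours recover or a preset time limit is reached.
7. Include glands with the laser aimed into nearby medium, under both treatments, to reveal effects of the pulse or drug alone.
8. Subtract background, calculate ΔF/F₀ as (F − F₀)/F₀, and measure the time from peak to half recovery. Average within each gland and compare the pairs, treating the larva as the replicate.

Keep 34B-Gal4 and book the microscope.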